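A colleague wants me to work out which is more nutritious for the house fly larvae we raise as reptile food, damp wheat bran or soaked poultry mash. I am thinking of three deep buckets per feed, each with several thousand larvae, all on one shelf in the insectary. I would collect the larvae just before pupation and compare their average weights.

One shelf does not guarantee one temperature. In bulk black soldier fly rearing, feed cores can differ by upwards of 20 °C partway through, then match at collection. I should check for that with house flies. I will read each bucket's centre and edge daily, beside the room temperature and a sample weight. Those readings can reveal unequal warmth, but cannot tell me why growth differs. If the feeds' temperatures stray further apart than replicates do, my answer will describe each feed together with the conditions it produces, without naming either more nutritious.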